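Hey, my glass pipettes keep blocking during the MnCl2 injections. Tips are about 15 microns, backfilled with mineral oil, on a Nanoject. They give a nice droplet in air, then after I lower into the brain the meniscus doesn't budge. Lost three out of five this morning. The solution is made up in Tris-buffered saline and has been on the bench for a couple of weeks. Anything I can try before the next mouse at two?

Most likely tissue is plugging the tip on entry, possibly helped by precipitate, since manganese oxidizes in alkaline Tris. Before two:

1. Make fresh MnCl2 in sterile saline and filter it at 0.2 microns.
2. Break or bevel tips to 20 to 30 microns, and prepare spares.
3. Backfill without bubbles and check the plunger seal, because trapped air can absorb the stroke.
4. Nick the dura, rinse away blood and lower promptly so the tip doesn't dry. Overshoot by 50 microns, then pull back.

If it stalls, withdraw and test in air. No droplet suggests a plug, so try a wet swab or swap pipettes. A normal droplet points to air or a leaking seal. Don't keep pulsing in the brain, as it can all release at once.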